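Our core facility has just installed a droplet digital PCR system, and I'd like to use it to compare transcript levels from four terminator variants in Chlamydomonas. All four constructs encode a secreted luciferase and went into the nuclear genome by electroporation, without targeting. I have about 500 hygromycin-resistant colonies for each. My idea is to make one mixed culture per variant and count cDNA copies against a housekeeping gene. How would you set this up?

Each of your colonies comes from a separate random insertion and survived because its marker worked. Its luciferase may still be broken or silenced. Anywhere from fewer than one in twenty to about four in five may express, and the terminator itself affects that share.

A mixed culture yields approximately f × m + b, where f is the share expressing, m is their average level and b is background, such as residual DNA. Droplets count background templates too. If those dominate, your variants will look similar despite precise counts and different luciferase activities. The most useful work therefore comes before extraction.

1. Transfer 160 randomly chosen colonies per variant into wells containing 200 µL TAP, and allow three days of growth.
2. Assay secreted luciferase, deduct the untransformed strain's reading, and normalize to the culture's chlorophyll fluorescence, exciting at 440 nm and reading at 680 nm. Note each variant's positive share.
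3. If expressers are uncommon, select the five strongest per variant. Expect to need 5/f colonies, and increase all four screens together if necessary. If positives predominate throughout, your mixed cultures may be fine.
4. Grow the selections separately and confirm that they remain active.
5. Combine equal cell counts, isolate RNA, and digest with DNase. Use independent transformations as replicates.
6. Divide transgene copies by housekeeping copies, then divide by the same quotient for your control variant. This replaces the 2^(−ΔΔCq) used in qPCR.
7. Grow the unpicked colonies overnight as one mixture per variant and measure their activity.

Present the RNA ratios as applying to the strongest expressers, with positive shares and mixture activities listed separately.

This advice extends sparse qPCR evidence, and not all labs see the problem. Test it by running parental and no-reverse-transcriptase samples in droplets and checking whether copy counts rise with luciferase activity.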